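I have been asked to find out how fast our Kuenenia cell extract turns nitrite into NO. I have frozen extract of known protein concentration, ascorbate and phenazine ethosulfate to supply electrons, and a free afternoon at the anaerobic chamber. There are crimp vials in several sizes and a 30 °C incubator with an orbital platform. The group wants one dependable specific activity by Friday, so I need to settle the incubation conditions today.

NO probably inhibits the reaction, so I'll give it room by sealing 0.3 mL in an anoxic 20 mL vial. My instinct is to shake it too, but shaking has been seen to lower activity in these extracts. Besides, NO should leave such a thin layer within minutes unaided. I'll use 20 µg protein per mL, keep the vials still and dark, and follow nitrite loss against enzyme-free blanks for two to four hours. The evidence against shaking is thin and unexplained, but I'll switch the platform on only if matched shaken vials outperform standing ones.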